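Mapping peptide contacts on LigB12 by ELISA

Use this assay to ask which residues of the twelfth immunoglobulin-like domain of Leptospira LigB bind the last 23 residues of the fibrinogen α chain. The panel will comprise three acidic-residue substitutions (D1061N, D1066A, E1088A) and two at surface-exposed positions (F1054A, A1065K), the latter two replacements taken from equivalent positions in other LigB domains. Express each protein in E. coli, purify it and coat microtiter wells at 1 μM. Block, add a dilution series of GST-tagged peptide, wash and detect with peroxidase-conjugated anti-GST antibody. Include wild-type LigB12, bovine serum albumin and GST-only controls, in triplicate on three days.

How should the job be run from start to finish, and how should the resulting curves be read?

Peptide captured by immobilized LigB12 survives washing and is detected through its GST tag. Removing a side chain that contributes to binding means more peptide is needed to reach the same signal.

Unfolding would also weaken binding, but these are single changes at exposed or charged positions, two borrowed from related domains, so the fold should generally tolerate them. Soluble, monomeric behavior during purification would support that expectation.

Purify all six proteins identically, without GST, and measure their concentrations. Coat at 1 μM overnight at 4 °C, with wild type on every plate. Block for an hour, then add twofold peptide dilutions, starting at roughly 10–20 μM, for another hour. Run GST alone at matching concentrations. Wash with buffer containing 0.05% Tween 20, incubate with antibody for an hour, wash again, develop with TMB, stop with acid and read at 450 nm.

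Confirm that albumin wells stay low, subtract the GST-only signal and fit each day's averaged triplicates to a saturation curve. Report half-maximal concentrations as apparent affinities, since washing and GST dimerization affect their absolute values, and compare mutants with wild type across the three days.

A reproducible rightward shift implicates that residue in binding, while an overlapping curve indicates little contribution. If a curve never plateaus, report a lower limit for its apparent dissociation constant. Weaker binding by A1065K places that position at or near the interface, because lysine adds bulk and charge.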